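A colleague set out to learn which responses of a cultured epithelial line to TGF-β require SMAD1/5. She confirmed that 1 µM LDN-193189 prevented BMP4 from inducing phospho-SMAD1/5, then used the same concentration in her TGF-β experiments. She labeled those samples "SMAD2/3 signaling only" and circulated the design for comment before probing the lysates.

The BMP4 control shows that the drug works, but it does not justify the label. Under TGF-β, the same dose leaves some SMAD1/5 phosphorylation, perhaps because inactive ACVR1 still offers the substrate to neighboring TGFBR1. Responses that survive could therefore still depend on SMAD1/5.

She should keep the LDN-193189 and add 0.125–0.25 µM SB-431542. Such mild TGFBR1 inhibition clears the remainder while largely sparing SMAD2.

The repeat needs an unstimulated sample and TGF-β with vehicle, either drug, both drugs, and 10 µM SB-431542 as a control that blocks both arms. She should retain her BMP4 pair and lyse at the signal's peak, usually around an hour. The size of the leftover signal is not well established, so she should measure it from normalized bands as (inhibited − unstimulated) / (TGF-β alone − unstimulated), and do likewise for phospho-SMAD2.

Her working dose is the smallest SB-431542 addition that leaves phospho-SMAD1/5 at baseline and phospho-SMAD2 close to normal. Each new line needs its own titration.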